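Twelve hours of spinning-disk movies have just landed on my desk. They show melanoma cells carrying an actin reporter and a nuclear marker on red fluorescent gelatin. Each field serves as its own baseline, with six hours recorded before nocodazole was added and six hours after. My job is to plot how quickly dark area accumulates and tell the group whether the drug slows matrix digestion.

Nocodazole can make cells contract harder, so a film that held all through baseline might rip after dosing. That would steepen my curve even if digestion slowed.

Before any thresholding, I need to watch coded raw clips from both periods alongside actin, looking for sharp gaps opening as gelatin gathers into bright ridges. I will keep those gaps and ridges out of the background and digestion masks, normalize to nuclei in the remaining regions, and plot ripped area on its own. These cues are unvalidated, so I want a GM6001 run, where blocking metalloproteases should spare mechanical damage.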